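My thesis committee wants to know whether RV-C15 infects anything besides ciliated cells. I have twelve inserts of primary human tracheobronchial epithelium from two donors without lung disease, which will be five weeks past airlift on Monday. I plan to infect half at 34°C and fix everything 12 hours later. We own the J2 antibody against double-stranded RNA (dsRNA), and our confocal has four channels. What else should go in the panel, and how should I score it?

Most people would add acetylated α-tubulin and call any infected cell without a tuft non-ciliated. That would mislead your committee. In such cultures the virus replicates chiefly in cells expressing FOXJ1, a ciliated-lineage marker, and only some are tufted. Make FOXJ1 your deciding channel.

1. Treat infected and mock inserts with 4% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10), 0.2% Triton-X (15) and 10% serum (10).
2. Incubate overnight at 4°C with J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200).
3. Apply isotype-specific secondaries (1:200) for 2 hours, then A647-conjugated anti-acetylated α-tubulin 6-11B-1 (1:50), then Hoechst.
4. Take stacks at 1 µm steps. Using orthogonal views, give every dsRNA-positive cell one score for FOXJ1 and another for a tuft.

Those paired scores are your check, which matters because this pattern was seen in images, not tallied, and labs disagree about it. If many tufted cells lack FOXJ1, switch lineage markers. More likely you will find untufted cells that express it. Count those as ciliated lineage, and present only FOXJ1-negative cells as candidates for another host type.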